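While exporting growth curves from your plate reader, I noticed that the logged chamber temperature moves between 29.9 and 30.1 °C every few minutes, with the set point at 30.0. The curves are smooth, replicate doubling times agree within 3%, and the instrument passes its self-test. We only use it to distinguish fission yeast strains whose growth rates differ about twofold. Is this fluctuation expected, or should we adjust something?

That fluctuation is expected, and you don't need to adjust anything. A swing of 0.1 °C either side of the set point is typical of a controller cycling its heater, and some of it may simply be rounding, if the log records only to the nearest tenth of a degree.

It won't affect your comparison, for a few reasons:

- The cultures vary less than the chamber does, because the liquid and plastic take time to warm and cool, which damps a cycle lasting only a few minutes.
- Fission yeast takes roughly two to four hours to double at 30 °C, depending on the medium, so each generation averages over dozens of these cycles.
- Even a sustained shift of 0.1 °C would change the growth rate by only about 1% or less, and strains on the same plate would experience it together.
- Your replicates agree within 3%, which already includes any effect on repeatability and is tiny beside a twofold difference.

Together with the smooth curves and the passed self-test, this all points to an instrument that is working well. You can use the data you have exported as they are, with no correction or repeat runs, and keep the same settings for the next plate. For a methods section, it is enough to say that the cultures were grown at 30 °C.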